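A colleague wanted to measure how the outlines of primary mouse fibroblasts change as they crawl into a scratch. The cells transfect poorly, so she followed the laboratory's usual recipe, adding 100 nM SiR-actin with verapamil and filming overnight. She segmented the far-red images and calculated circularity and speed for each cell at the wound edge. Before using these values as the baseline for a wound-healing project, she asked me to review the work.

Outlines like these are produced by a living actin network with a tightly binding, filament-stabilising probe attached, so they may partly reflect the stain. In HeLa cells, her dose alone can cause aggregates and blebs in six hours, and adding verapamil can bring blebbing within one. Other cell types respond differently, so her fibroblasts may have escaped, but these films cannot establish that.

I recommended repeating the assay with SiR-XActin, whose much weaker binding disturbs actin less. She should try 0.5 and 1 µM without verapamil, incubate for about two hours at 37°C, and film without washing. The medium she adds after rinsing away scratch debris must also contain probe, or the signal will soon disappear.

The evidence is the developers' own and covers few cell lines. She therefore needs an overnight pilot, including the staining period, with solvent-only wells alongside. She should compare circularity, blebbing and speed in transmitted light, examine the fluorescence for aggregates and thickened fibres, and keep the lowest dose that outlines most cells.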